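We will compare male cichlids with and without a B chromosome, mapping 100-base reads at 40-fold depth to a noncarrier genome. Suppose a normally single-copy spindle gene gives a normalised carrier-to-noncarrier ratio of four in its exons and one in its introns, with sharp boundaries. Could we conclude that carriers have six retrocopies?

That inference treats a missing signal as missing material, although a detector tuned to one form also falls silent when the form changes. Anthers can contain lignin yet scarcely take up a lignin stain, probably because its composition differs.

Your aligner can similarly ignore divergent introns while counting conserved exons, disguising complete genes as processed ones. Sharp boundaries don't help, since conservation can end abruptly near splice sites.

You could report about six extra copies of the exons, from 2R − 2, but retrotransposition would remain unproven. To decide, align carrier and noncarrier long reads genomically and look for amplified introns full of variants, which indicate complete duplicates. Because that alignment can lose true retrocopies, also run a separate splice-aware pass, retaining clipped and unmapped reads, and look for exons joined directly.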